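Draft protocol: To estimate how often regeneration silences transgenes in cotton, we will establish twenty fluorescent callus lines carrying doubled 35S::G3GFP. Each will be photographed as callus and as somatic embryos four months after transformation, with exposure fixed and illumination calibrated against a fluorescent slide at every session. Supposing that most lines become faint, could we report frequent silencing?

Comments: Lamp drift over four months would be the common objection, and the calibration answers it. However, the design assumes that a reporter is an equally good gauge before and after cells change identity. Some reporters dim across that change while others driven identically don't, so lost light needn't mean an inactive gene. Counting every faint line as silenced could therefore greatly inflate your estimate.

G3GFP is such a reporter in cotton. It is strong in callus and pale in embryos, for unknown reasons, whereas sfGFP and Clover remain bright from the same vector and doubled 35S promoter. Faint embryos would point first to the variant, and wouldn't establish a general silencing rate. Please revise as follows.

1. Use sfGFP for the estimate, keeping the vector and promoter unchanged.
2. If G3GFP stays in, image several independent lines of each as callus and stage-matched embryos, subtracting empty-vector background.
3. Suspect the variant if its brightness relative to sfGFP falls across lines. If both fade, investigate the promoter or tissue.
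4. Run PCR and a western blot before calling any line silenced.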